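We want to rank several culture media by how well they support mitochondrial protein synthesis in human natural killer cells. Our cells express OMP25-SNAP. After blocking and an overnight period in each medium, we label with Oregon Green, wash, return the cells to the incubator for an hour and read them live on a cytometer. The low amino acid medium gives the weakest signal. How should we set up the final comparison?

Read an aliquot immediately after cold washes, and rank the media on that signal, provided it clearly exceeds untagged and freshly blocked controls. During your warm hour, mitophagy may erase label faster in one medium, mimicking lower synthesis.

Chase the remaining cells at 37°C with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. Subtract time-matched untagged medians and divide by the corrected starting value. A decline that bafilomycin slows indicates clearance. This behavior is known from mouse T cells, so keep your washout if your signal proves stable in every medium.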